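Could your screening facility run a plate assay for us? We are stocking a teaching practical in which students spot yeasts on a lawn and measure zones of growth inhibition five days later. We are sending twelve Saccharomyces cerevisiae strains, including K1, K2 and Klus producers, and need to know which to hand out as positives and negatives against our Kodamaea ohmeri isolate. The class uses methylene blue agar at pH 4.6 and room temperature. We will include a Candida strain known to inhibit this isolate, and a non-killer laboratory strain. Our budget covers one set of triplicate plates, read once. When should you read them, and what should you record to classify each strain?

The students will look for growth inhibition after five days at room temperature, so a useful positive is a strain that shows a measurable zone under exactly those conditions. The K1, K2 and Klus labels cannot settle this, because killing depends on the target, and this Kodamaea isolate may resist any of them.

A reading at one or two days could catch a temporary delay in lawn growth, or miss a weak producer whose spot is still small. By eight or ten days, toxin may have decayed and survivors may have filled the zones. Some fading could occur even by day five, but a zone that has vanished by then is useless to the class. That removes the attraction of reading early.

The medium and temperature do not worry me much, since pH 4.6 and roughly 20 to 23 °C suit these toxins. A much heavier lawn would hide inhibition, while a very sparse one would blur the edges, so the class inoculum is the one to use.

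Methylene blue is more likely to mislead. A blue rim suggests dead or damaged cells, but it can occur within a lawn that grows right up to the spot. Calling that positive would leave students with no clearing to measure. Conversely, a clear zone without blue still meets their definition. Competition for nutrients could thin the lawn slightly, but the non-killer strain should reveal that background.

I would read the triplicates once, on day five, using the class protocol, and record the clear width in millimetres from spot edge to lawn edge, noting blue staining separately. Positives need obvious clearing, about 1 mm or more beyond the non-killer, on all three plates. Negatives show none on any plate, and borderline or blue-only strains are withheld. The calls count only if Candida clears and the non-killer does not. I am confident in this schedule, although Candida may prove the only usable positive.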